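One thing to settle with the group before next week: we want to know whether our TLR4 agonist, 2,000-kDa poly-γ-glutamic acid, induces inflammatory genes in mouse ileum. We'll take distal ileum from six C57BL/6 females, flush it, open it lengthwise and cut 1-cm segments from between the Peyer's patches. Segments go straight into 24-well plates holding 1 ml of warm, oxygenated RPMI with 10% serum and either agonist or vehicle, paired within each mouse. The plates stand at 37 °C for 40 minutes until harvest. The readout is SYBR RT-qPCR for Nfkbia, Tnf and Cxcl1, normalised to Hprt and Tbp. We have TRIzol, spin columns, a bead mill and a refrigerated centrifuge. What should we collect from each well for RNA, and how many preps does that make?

The obvious harvest is to lift out each segment and discard the medium, so I need to know whether that recovers comparable material from agonist and vehicle wells. Forty minutes is short, but Nfkbia, Tnf and Cxcl1 are primary response genes, so the timing is reasonable. Cutting, serum and resident bacteria can induce them too, but both wells share those, and pairing handles differences between mice. Avoiding Peyer's patches removes the largest source of uneven immune cell content.

Will the tissue all still be in one piece, though? Opened small intestine, warm and without a blood supply, can shed villus epithelium within this time, even in oxygenated medium. Equal loss from both wells would mainly narrow what I am sampling. But TLR4 signalling can promote shedding, and a 2,000-kDa polyanion could change how mucus and loose cells cling to the segment. If I take only the tissue, I risk comparing different cell mixtures. Losing more epithelium would enrich the remainder for lamina propria cells and could raise apparent Tnf without any induction. Hprt and Tbp would not correct that, since both compartments express them.

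So I want the detached cells too. Extracting them separately would make 24 preps, with some pellets possibly too small to measure, and would address where the transcripts are when we only asked whether they rise. Pooling restores the original cell population as nearly as possible for the price of a spin. Extracting the whole medium is less attractive, because the polymer might follow the RNA and inhibit reverse transcription in treated samples alone. Pelleting and column cleanup should leave little of it.

I am fairly confident in collecting the segment plus its shed cells, although shedding may prove slight. Put each segment straight into TRIzol, dilute its medium with cold PBS to reduce viscosity, and spin at a typical 500 g for five minutes at 4 °C. Lyse the drained pellet in the same TRIzol, then bead mill and column purify. With one agonist and one vehicle well per mouse, that makes 12 preps.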